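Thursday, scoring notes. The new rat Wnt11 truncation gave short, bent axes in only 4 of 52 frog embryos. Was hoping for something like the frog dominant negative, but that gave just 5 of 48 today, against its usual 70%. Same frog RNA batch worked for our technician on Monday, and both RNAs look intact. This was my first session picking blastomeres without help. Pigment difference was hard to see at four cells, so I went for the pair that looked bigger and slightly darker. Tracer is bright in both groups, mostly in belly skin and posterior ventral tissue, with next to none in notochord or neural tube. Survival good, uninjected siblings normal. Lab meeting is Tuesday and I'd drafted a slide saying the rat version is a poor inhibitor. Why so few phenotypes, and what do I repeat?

You most likely injected the ventral pair. At four cells, the bigger, darker blastomeres are ventral and the smaller, paler ones are dorsal. The tracer agrees, since it ended up in belly skin and posterior ventral tissue. Dominant-negative Wnt11 shortens the axis by blocking convergent extension in dorsal mesoderm and neural tissue, which you barely hit. The frog control fell to 10% with RNA that worked on Monday, so the rat's 8% says nothing about its potency.

Repeat with both RNAs, injecting the marginal zone of the two smaller, paler cells at your usual frog dose, and adding a two- to threefold higher rat dose, a tracer-only group and uninjected siblings. Aim for about 50 per group, ideally from two females. Use only regularly cleaving embryos with obvious pigment differences and have your technician check your first dozen. If pigment is unhelpful, try another clutch, or inject all four cells at the usual dose per cell so that the dorsal side is always covered.

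Before looking at shape, sort for tracer in notochord and neural tube, then score those embryos blind at tailbud stages, recording how many you excluded. Excess active Wnt11 also shortens axes, so fix some around stage 30 for pitx2c, which tends to be absent with inhibition and bilateral with overactivation. If you still have today's embryos, it's worth checking whether the nine affected ones had some dorsal label.

If the frog control returns to about 70% and the rat still does little, compare protein levels and try a few nearby endpoints, including one about 12 residues before the aligned frog position, since the best cut can differ between species. If the control stays low despite dorsal tracer, recalibrate your drop volume and inject side by side with your technician, using a fresh aliquot.

Take the "poor inhibitor" slide out. Unless the repeat is scored by Tuesday, it should read "Rat activity not yet determined: injections landed ventrally and the positive control failed," with a tracer picture.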